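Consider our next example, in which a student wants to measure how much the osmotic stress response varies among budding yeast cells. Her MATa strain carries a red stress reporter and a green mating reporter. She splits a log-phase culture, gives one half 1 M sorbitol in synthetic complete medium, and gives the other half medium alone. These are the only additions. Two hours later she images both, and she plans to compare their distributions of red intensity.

She should keep the sorbitol and compare the distributions as planned. Trouble arises when sorbitol is paired with high-dose mating pheromone. Then about a third of cells can die within two hours, and their red fluorescence can masquerade as reporter, so we would prefer KCl and count dead cells. Look at her additions, though. There is no alpha factor, and merely carrying a mating reporter does not stimulate that pathway. Yeast normally tolerate sorbitol alone well. She can outline the cells, subtract background, and compare the mean and spread with her untreated sample.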